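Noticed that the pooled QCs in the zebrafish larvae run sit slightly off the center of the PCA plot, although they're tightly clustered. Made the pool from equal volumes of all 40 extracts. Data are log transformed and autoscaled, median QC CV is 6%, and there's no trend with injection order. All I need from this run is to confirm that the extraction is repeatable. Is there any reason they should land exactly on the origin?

No, a small offset is expected. Pooling averages concentrations on the linear scale, whereas centering log transformed data puts the origin at each feature's geometric mean. The arithmetic mean is higher whenever samples vary, so the pool sits slightly above center for most features, and those small differences add up to a visible shift in the scores. Tight clustering, a median CV of 6% and no injection order trend all say the run is sound.

If the QCs are repeat injections of that pool, though, they measure instrument repeatability, because you pooled after extraction. For the extraction itself, calculate per-feature CVs across independently extracted replicates of the same material, using unlogged, unscaled intensities. A median below about 15 to 20% is generally good for untargeted work.

If your 40 extracts include such replicates, you already have what you need. Separate groups of larvae add biological variation, so their CV is an upper bound, and a low one still settles the question. Only if it's high would I split one homogenate into six aliquots and extract each separately.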